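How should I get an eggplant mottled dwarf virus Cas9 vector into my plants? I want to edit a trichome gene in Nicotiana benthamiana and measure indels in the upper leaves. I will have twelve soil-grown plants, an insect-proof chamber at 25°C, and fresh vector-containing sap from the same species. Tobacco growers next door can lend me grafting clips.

Best answer: Delivery takes some thought whenever a vector might have to reach its target through a second plant, because the arrangement of the partners can change how much editing results. That arises only if the target resists direct inoculation.

Tobacco does resist it. It is best used as the rootstock beneath a healed, then inoculated, N. benthamiana scion, which roughly triples editing over the reverse graft, probably through more extensive infection.

Your target, however, is the very species used as the easy entry point, so you need no graft. Rub the fresh sap onto two leaves per plant, rinse, and allow about two weeks for systemic symptoms. Then sequence target amplicons from young, symptomatic leaves.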